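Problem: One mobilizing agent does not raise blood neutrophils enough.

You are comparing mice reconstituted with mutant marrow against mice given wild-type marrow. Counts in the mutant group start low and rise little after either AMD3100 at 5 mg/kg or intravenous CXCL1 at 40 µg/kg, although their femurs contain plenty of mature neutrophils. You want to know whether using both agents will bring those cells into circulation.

Counts like these can arise when marrow holds neutrophils too tightly. AMD3100 loosens retention by inhibiting CXCR4, and CXCL1 drives exit through CXCR2, but either action alone may be insufficient. Using both is reasonable. However, injecting these doses at the same moment can kill mice rapidly, wild-type controls included, even though each is tolerated separately.

1. Inject AMD3100, time 20 minutes, and only then give CXCL1 intravenously. This step matters most. Never share a syringe or give the injections in immediate succession.
2. Try the schedule in a few mice by your planned routes. Fix humane endpoints beforehand and watch continuously after CXCL1. If there is distress, stop and reassess dose, route and interval.
3. Give control and single-agent groups matching vehicle injections, and record which injection counts as time zero.
4. Draw small samples before dosing and at one, two and three hours to find the peak.
5. Initially dilute combination samples about twice as much as single-agent samples, then adjust. Normal mice reach around eight times baseline with one agent and about 10 to 14 times with the staggered pair, which is roughly additive.
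6. Divide each absolute count by the same animal's baseline, and report both values. Mice with excessive retention may rise around 40-fold, partly because they start so low.
7. Confirm that combination animals stay well and exceed both single-agent groups.

If you only need the cells released, consider KRH3955 at 2.5 mg/kg intravenously. This CXCR4 antagonist can mobilize abnormally retained neutrophils without CXCL1.

Evidence for the deaths is scant, comes mainly from irradiated chimeras, and is not consistent between labs, so use your pilot to check tolerance locally. The mechanism is unknown, and the hazard may not extend to lower doses, subcutaneous delivery or other CXCR2 agonists. Shorter waits and the reverse order have no established safety.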